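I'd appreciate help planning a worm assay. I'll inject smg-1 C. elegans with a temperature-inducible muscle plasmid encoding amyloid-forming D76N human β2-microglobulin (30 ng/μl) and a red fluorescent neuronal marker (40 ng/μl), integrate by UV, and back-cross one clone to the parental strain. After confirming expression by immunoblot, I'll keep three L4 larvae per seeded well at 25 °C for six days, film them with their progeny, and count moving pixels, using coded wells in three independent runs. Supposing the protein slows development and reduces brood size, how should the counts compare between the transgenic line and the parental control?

Let's follow the signal from the transgene. At 25 °C, SMG-1 is inactive, the message survives and muscle makes the protein. Our L4 founders have largely finished developing, so most of the effect falls on their descendants. Six days allows roughly two generations, over which smaller broods and later laying compound.

Next we turn worms into pixels. Eggs and motionless animals drop out, and small larvae contribute less than adults, so a sparser, younger population loses signal twice. Could food undo that? Three founders can yield thousands of descendants, and the controls would clear their lawn first. Their growth would stall, narrowing the gap. However, recently starved larvae still crawl, so reversal would need starvation early enough for the controls to become inactive or leave the agar while the transgenics caught up. With generous seeding, compression is likelier.

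Finally, we assign the difference to a cause. The insertion site, marker or UV mutations could also reduce fitness, and back-crossing leaves the first two and closely linked mutations in place. These would generally deepen the deficit we have supposed, so they don't threaten its direction. We would need a second integrant or transgene knockdown to attribute its whole size to the protein.

So we should expect lower moving-pixel counts in the transgenic line than in the parental control, reflecting worm number, size and movement together. We should seed thickly and inspect the lawns from day four, filming earlier as well if they are running out.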